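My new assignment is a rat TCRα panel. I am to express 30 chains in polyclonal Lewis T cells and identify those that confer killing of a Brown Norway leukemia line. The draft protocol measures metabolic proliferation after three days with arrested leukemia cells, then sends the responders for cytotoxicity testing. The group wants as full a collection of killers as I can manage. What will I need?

My concern is the chains that would never reach the last test. In mouse C57BL/6 cells against P815, proliferation on tumor alone overlooks roughly half of the killers, and those chains respond to splenocytes with the tumor's MHC. That has not been established in rats, so I can't assume the same loss, but I have no basis for trusting my negatives either.

I could keep the draft if I tested nearly all its rejects for killing, with a working known killer, vector-only cells and a Lewis tumor, and found none that killed specifically. For a single panel, that amounts to testing almost everything for killing anyway.

If Brown Norway splenocytes lack the antigen, I'll do just that and screen directly for killing. Otherwise I'll run them in parallel with the leukemia cells for 72 hours. A chain will advance if either response significantly exceeds its own background and the untransduced and vector-only responses. I'll then keep those that kill the leukemia above controls and spare the Lewis tumor.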